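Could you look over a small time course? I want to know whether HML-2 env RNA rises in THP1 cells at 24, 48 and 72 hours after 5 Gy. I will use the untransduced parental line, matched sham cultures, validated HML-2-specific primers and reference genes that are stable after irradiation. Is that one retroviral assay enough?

Yes. Other families need measuring when you credit a phenotype to an HML-2 knockdown, because at least one env shRNA pool lowers untargeted families in THP1 cells. Your cells carry no hairpins, and you are asking only whether one RNA rises.

Harvest three biological replicates per condition and time, treat the RNA with DNase, and include controls without reverse transcriptase. Normalize env to your reference genes, then report its fold change over the matched sham with a confidence interval. Go ahead with the HML-2 assay alone.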